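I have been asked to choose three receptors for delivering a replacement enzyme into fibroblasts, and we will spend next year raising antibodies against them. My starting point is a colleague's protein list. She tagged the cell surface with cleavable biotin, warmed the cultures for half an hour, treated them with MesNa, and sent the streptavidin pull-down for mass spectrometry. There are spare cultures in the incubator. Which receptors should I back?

My instinct is to take the strongest hits, but an abundant, stationary receptor could rank highly on biotin that escaped stripping. I'll first measure uptake beside never-warmed, stripped cells. If their leftover signal rivals my candidates' uptake, I'll repeat the experiment, covering surface biotin with free streptavidin on cold, intact cells and washing away the excess before lysis. I'll rank only after subtracting an identically handled never-warmed sample, peptide by peptide. Labs report mixed residuals and masking evidence is thin, so I must confirm that background falls while internal staining survives.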